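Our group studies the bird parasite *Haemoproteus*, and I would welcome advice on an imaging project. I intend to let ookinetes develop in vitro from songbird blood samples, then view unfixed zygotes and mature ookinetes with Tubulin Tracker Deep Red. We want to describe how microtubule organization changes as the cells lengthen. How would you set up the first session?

Most people would add dye directly to each stage and compare the pictures. In cultured *Plasmodium berghei*, that can falsely suggest microtubule loss: early stages label, but the membrane of the 24-hour ookinete keeps most dye out. Brief permeabilization recovers labeling in some cells. Findings vary between labs, and yours is another genus, so take this as a reason to test access.

Divide one mature sample. Leave half untreated, and give half 250 µg/mL lysophosphatidylcholine for 2 minutes, followed by a wash. Those are the *P. berghei* conditions and only a starting point for you, so watch for distorted cells. Stain both halves at 1:2000 for 45 minutes at room temperature, with an early-stage sample as your intended positive control, and count the labeled fraction.

Keep direct staining if untreated ookinetes label, and adopt the pretreatment if only treated ones do. Two dark halves call for checking the control before you alter dose or time. Save some cells for fixed-cell immunofluorescence, and require that confirmation before describing any stage as lacking microtubules.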